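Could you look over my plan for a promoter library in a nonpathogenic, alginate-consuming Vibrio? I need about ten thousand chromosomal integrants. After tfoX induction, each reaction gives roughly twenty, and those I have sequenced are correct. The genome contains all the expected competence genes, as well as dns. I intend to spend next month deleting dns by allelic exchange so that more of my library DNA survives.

Try a plasmid swap before spending that month. Genes such as comEA, comEC and comM need QstR as well as TfoX, and their presence in the genome does not show that they are expressed. If QstR is scarce, surviving DNA will still rarely get in. Your few correct integrants make this worth testing.

1. Insert qstR downstream of tfoX under the same inducible promoter. Retain tfoX, since qstR does very little alone.
2. Transform replicate cultures carrying this construct, tfoX alone or empty vector. Use 300 ng of one test donor with matching 3 kb arms, and include a reliable strain.
3. Compare the logarithms of resistant colonies per viable cell.

A hundredfold improvement would bring your library within a handful of reactions. That is possible, but it has too little support to count on, and whether it beats dns deletion is unknown.

If yields remain low, check quorum sensing with a LuxR-responsive reporter, then measure competence transcripts with and without induction. Return to dns if both look normal.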